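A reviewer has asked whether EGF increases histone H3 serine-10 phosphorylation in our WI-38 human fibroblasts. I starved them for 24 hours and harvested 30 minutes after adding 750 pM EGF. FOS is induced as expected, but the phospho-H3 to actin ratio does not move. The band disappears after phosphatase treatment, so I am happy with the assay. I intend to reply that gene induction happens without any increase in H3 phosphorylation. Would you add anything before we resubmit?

I would add an H3K9me2S10ph blot. In serum-deprived human fibroblasts, the measurable gain after EGF is on tails that also have dimethylated lysine 9, which many ordinary phospho-H3 antibodies fail to recognize. Your phosphatase test shows that the band requires phosphate, but says nothing about phosphorylated tails that go unseen.

First, dot 0.5 and 1 µg each of unmodified, K9me2, S10ph and K9me2S10ph peptides onto nitrocellulose and try both antibodies. Accept the dual-mark reagent only if it recognizes just the doubly modified peptide.

Then repeat your treatment, making sure cell cycle profiles agree between groups. Probe with the two antibodies side by side, with total H3 as well, using BSA blocking and exposures in each linear range. For each mark, express signal over actin relative to the vehicle mean. Include a two-hour pretreatment with 5 µM SB747651A, an MSK inhibitor that should abolish the increase.

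Not every lab sees this pattern, so let your own paired blots decide the reply. Limit it to bulk H3, because these blots cannot settle what happens at the FOS promoter.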